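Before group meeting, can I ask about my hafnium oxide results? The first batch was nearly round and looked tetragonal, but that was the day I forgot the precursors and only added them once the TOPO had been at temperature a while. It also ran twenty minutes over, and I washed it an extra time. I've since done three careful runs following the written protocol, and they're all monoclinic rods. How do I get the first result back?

Repeat the late addition on purpose, because it's very likely what made the difference. Adding the precursors to fully heated TOPO gives round tetragonal hafnia, while heating them up together gives monoclinic rods. The likely reason is that a ramp starts nucleation at lower temperatures, where growth favors one axis. Hot addition skips that stage and gives small, rounded crystals whose surface energy keeps them tetragonal.

For the next run, I'd do the following:

- Degas the TOPO at about 110 °C under vacuum, then heat it alone under inert gas to the usual temperature, normally 340 °C, and hold it for roughly as long as you did that day.
- Add the same amounts of precursor, quickly and in the same form as before. Keep the flask vented through the bubbler and the sash down, since flammable, corrosive vapors can come off suddenly.
- Record the addition time, temperature dip and recovery time.
- Keep the extra twenty minutes and the extra wash for now, so that you're reproducing the whole experiment.

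Once it works, you can find out which changes matter:

- Add the precursors as soon as the TOPO reaches temperature. I expect that to work, but if the rods return, the long preheat was contributing, perhaps by driving off water or volatile impurities.
- Take aliquots at 10 minutes, the normal end point and twenty minutes later. I doubt that the overrun helped, since longer heating generally favors monoclinic.
- Give an existing rod batch another wash. It shouldn't change the phase, and this cheaply checks whether you simply selected a different size fraction.

If you still get rods, check the internal temperature during addition, and tip in the premixed dry precursors all at once with vigorous stirring, against an argon counterflow. You can go as high as 390 °C, which gives slightly smaller tetragonal particles. Also check whether any bottle has changed since the first batch.

For group meeting, overlay the XRD patterns. With Cu Kα, tetragonal gives a main peak near 30°, and monoclinic gives a pair near 28.3 and 31.7°. Very small particles can blur that pair into one hump, so call the first batch "apparently tetragonal, pending a repeat," and save what's left as your reference.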